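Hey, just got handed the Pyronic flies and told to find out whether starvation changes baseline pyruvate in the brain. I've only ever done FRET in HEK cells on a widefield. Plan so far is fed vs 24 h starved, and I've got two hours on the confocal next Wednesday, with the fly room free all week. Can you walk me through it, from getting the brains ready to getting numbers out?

Use Wednesday as a pilot with fixed brains, which keeps dissection out of your slot. Resting differences can survive brief cold fixation, though this is untested for starvation. Practise dissections all week. Check that your flies carry a driver and fluoresce, since a new cross won't be ready.

- On Tuesday, move 3 to 7 day old flies of one sex onto fresh food or 1% agar, which supplies water. Code the vials.
- On Wednesday, dissect six cold-anaesthetised flies per group in PBS, alternating groups. Transfer each brain promptly to ice-cold 4% paraformaldehyde for 30 minutes, rinse and mount in the same medium.
- Bathe extra brains in 10 mM pyruvate or PBS before fixing. Without a shift between these, a null result means nothing.
- With a 20x or 25x objective, excite at 440 or 458 nm and collect roughly 470 to 500 and 525 to 570 nm simultaneously. Open the pinhole to 2 or 3 Airy units, avoid saturation, and keep settings and depth constant.

In Fiji, draw the same region on each brain, subtract each channel's background and divide mTFP by Venus. Higher means more pyruvate. Plot one value per fly, then build to about ten per group over several days.

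If the control fails, image live brains on poly-L-lysine in low-sugar HL3 balanced with sucrose, because normal sugar could refeed them. Allow five minutes to settle, record one minute of baseline, then confirm a pyruvate response. Don't normalise to each brain's baseline, which would erase your comparison. If explants show nothing, try head windows, which better preserve nutritional state.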